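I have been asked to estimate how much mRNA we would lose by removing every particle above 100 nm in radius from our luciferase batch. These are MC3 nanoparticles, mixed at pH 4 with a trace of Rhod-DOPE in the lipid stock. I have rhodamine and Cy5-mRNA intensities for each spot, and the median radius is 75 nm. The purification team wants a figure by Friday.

Everything depends on converting brightness to radius. A square root would assume surface labelling, but anionic Rhod-DOPE probably follows cationic MC3 into the core during acidic mixing, so I expect volume scaling. I'll use r = 75 nm × (I/median I)^(1/3).

The cutoff is then about 2.4 times median rhodamine brightness. Assuming area would put it at 1.8 and overstate our loss. I'll report the share of total Cy5 above the cutoff.

Since few formulations have been characterized, I'll first check that log rhodamine against log Cy5 has a slope near 1 rather than 2/3.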